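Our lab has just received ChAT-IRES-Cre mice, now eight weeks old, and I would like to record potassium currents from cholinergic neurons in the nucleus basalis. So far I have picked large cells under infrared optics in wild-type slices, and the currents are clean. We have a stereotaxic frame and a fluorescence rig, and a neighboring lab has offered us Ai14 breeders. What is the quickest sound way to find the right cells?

Cell size alone is unreliable, so inject the adults you have. This saves breeding time, although it is unlikely to improve accuracy: in the basal forebrain, both ChAT crosses and adult virus usually label overwhelmingly cholinergic populations.

Test your coordinates, then place about 30 nl of AAV10 carrying hSyn-DIO-mCherry in one hemisphere, starting at a few times 10^12 genome copies per ml. Inject some histology mice and Cre-negative siblings alongside.

Four weeks later, run a ChAT immunostain. Of the red cells in the nucleus basalis, 95% or more should be positive. If the siblings show label, reduce the titer or replace the batch. Once both checks pass, prepare 250 µm coronal slices in cold NMDG solution and record with biocytin, avoiding the needle track.

Should you adopt Ai14 later, repeat the stain and examine each animal for stray expression, as outcomes are not uniform across labs or mice. If you move on to Vgat-IRES-Cre, stay with injections. Crosses preserve developmental Cre activity, and with that driver most cholinergic neurons here can end up fluorescent.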